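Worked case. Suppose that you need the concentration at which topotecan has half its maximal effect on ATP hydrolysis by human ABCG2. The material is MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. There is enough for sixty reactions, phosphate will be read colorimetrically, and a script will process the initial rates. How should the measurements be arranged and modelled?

Begin by noting that the rate at zero drug is not zero. Whenever a ligand shifts an enzyme between two active cycles, a titration runs from one speed to the other: v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with ligand bound. The curve descends if the environment lifts v_empty above v_loaded.

Here the discs supply that lift. A script restricted to rising curves would report no effect, while a standard inhibition fit would invite the label of blocker.

The direction has to be known for each compound and membrane. Topotecan, a transported substrate, stimulates ABCG2 in liposomes but slows it in these discs, probably by retarding closure. The smaller estrone-3-sulfate stimulates in both, showing that the basal disc rate can be exceeded.

Therefore titrate topotecan from zero through 50 µM, extending the range if no plateau appears, and let the fitted plateau lie on either side of baseline. Include estrone-3-sulfate and a known inhibitor on the same preparation, and confirm the direction with a second reconstitution.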